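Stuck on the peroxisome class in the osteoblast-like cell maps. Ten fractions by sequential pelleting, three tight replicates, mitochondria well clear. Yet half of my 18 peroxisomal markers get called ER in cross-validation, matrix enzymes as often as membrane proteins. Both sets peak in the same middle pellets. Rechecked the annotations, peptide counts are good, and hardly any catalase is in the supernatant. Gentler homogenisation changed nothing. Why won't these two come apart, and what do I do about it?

Your peroxisomes and ER fragments most likely sediment at the same rate. Pelleting separates mainly by size, and the small peroxisomes of cultured cells can overlap with microsomes even when well clear of mitochondria. Matrix and membrane markers behaving alike, with little soluble catalase, argues against rupture. More replicates won't help, but separating by density may.

1. First, check whether the classifier is making things worse, since a large ER class can swamp 18 markers. Overlay the profiles and rerun cross-validation with class weights or ER downsampled to 18. If there is a consistent offset and peroxisomal precision and recall are both good, you may need no bench work. If the profiles coincide, move on.

2. Add an iodixanol gradient, in which peroxisomes usually band denser than most ER. Gently resuspend the pooled middle pellets from a fresh prep and load them onto a continuous 10 to 35% gradient in isotonic buffer over a 50% cushion. Start with 100,000 g for three hours at 4°C in a swinging-bucket rotor, and collect about 12 fractions. Keep about 1 mM EDTA and omit magnesium, which aggregates microsomes.

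3. Blot that pilot for catalase, PEX14, calnexin and a mitochondrial marker before using instrument time. If peroxisomes peak below the ER, run four to six informative fractions per replicate by MS. Normalise them separately and append them to the pelleting profiles, which will keep your mitochondria resolved. Don't rely on the gradient alone, because peroxisomes can band close to mitochondria, at least on light iodixanol gradients. This varies between labs and preparations, so compare those two peaks on your blot too.

4. If ER trails into the dense fractions, suspect rough microsomes. Try stripping their ribosomes with puromycin and high salt before the gradient, accepting some loss of peripheral proteins.

Should the gradient fail, immunocapture peroxisomes using a tagged membrane protein, with an untagged control. If they are incidental to your question, simply report a combined ER/peroxisome class and check important candidates by microscopy. Avoid just deleting the class or its awkward markers, because those proteins would then become misleadingly confident ER calls.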